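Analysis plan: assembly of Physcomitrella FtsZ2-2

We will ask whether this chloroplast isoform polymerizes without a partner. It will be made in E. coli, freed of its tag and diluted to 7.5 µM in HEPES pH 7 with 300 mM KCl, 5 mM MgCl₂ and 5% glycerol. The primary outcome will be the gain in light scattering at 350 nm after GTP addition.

Solubility will be assessed first. Physcomitrella FtsZ1-2 and FtsZ2-1 made in E. coli aggregate at neutral or acidic pH and in higher salt, but form filaments at pH 10 in 100 mM KCl. Should FtsZ2-2 share that behavior, our outcome would include precipitate.

We will exchange aliquots into HEPES (pH 7, 8) and glycine (pH 9, 10), each with 100 or 300 mM KCl, centrifuge without GTP and quantify dissolved protein. We will then compare scattering with GTP and GDP, confirming filaments by electron microscopy. The analysis will use low salt and the lowest pH giving soluble protein and GTP-dependent assembly.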